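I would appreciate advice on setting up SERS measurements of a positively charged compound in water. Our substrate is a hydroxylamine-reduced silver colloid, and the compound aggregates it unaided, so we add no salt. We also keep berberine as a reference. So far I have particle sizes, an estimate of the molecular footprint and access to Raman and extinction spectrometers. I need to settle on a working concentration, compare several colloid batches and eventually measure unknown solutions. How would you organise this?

The telling detail is that your compound aggregates the silver unaided. Changing its concentration therefore changes the enhancing clusters themselves, which can matter more than the number of molecules. Berberine on this type of colloid peaks sharply around 1 µM, is undetectable at 0.1 µM and is severalfold weaker at 10-100 µM. A saturating dose could waste most of your signal.

Set aside the coverage formula, c = Nπd²/a, with N the molar particle concentration, d the diameter and a the footprint. Uncertainty in N alone can spread the answer across the whole peak. Work as follows.

1. Check the colloid with 1 µM berberine, made from one part 20 µM stock and nineteen parts colloid, and record the spectrum at once. Use 785 nm if available, as it enhances berberine better than 532 or 1064 nm.
2. Prepare your own compound at 0.1, 1, 10 and 100 µM in separate portions of colloid. Berberine's optimum is only roughly established and may not transfer.
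3. Compare the area of one resolved band at a fixed time after mixing, then add closer concentrations around the winner. Allow for 5-10% variation between repeats.
4. Take extinction spectra alongside, seeking the strongest aggregate band, which lies near 700 nm with berberine. Simply seeing aggregation is not enough, since it also occurs with too much analyte.
5. Normalise several Raman bands and plot them against concentration. Matching curves argue against reorientation of the molecule.
6. Compare batches at one concentration, because excess unadsorbed compound depresses the analytical enhancement factor, (I_SERS/c_SERS)/(I_Raman/c_Raman). Retest any weak batch with less analyte in a fresh portion.
7. Measure each unknown both as received and diluted, since one intensity can belong to either side of the maximum.

Repeat the scan if you introduce salt, a coating or a complex matrix, any of which could shift or abolish the peak.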